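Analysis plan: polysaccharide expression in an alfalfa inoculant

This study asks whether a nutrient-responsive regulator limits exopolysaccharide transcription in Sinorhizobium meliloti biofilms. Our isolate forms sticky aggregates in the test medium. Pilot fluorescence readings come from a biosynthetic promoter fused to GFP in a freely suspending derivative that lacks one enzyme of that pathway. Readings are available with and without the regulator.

The usual first choice would be to compare the two suspending strains. However, blocking synthesis can alter a regulator's effect, producing a difference that nearly disappears in matrix-producing cells. Evidence for this is limited, so we will check directly. We will assay wild type, regulator mutant, enzyme mutant and double mutant together under biofilm conditions, homogenizing whole cultures. We will report fold changes and absolute differences in both backgrounds and test the interaction by two-way ANOVA on log activity. Conclusions about normal biofilms will rest on the pair with the pathway intact.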